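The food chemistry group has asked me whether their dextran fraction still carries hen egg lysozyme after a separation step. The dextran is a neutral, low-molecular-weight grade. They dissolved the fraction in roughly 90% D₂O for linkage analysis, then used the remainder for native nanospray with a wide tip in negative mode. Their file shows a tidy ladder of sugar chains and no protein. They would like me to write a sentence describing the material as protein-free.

Most people would average more scans, allow for the deuterium mass shift, and sign off if lysozyme still failed to appear. I cannot rely on that. D₂O can push a protein's negative ions below the noise, apparently by dividing them among numerous sodium-bearing forms, whereas neutral polysaccharides are hardly affected. The healthy sugar ladder tells me nothing about sensitivity to protein.

The deciding measurement is the same fraction dissolved in H₂O, so I will request dry material. I will also add a fixed amount of lysozyme to separate portions at 0, 10, 25, 50 and 90% D₂O, giving me samples where I know protein is present. Concentrations and tip openings must match throughout. I will collect positive and negative spectra from each tip with the tuning left alone, and run replicates.

Then I will work out a loss factor for each component in each polarity: its strongest peak's signal-to-noise in light water divided by that in the deuterated sample. Roughly twofold could just be isotope broadening. A much greater factor confined to protein anions points to solvent suppression, especially if I count more sodium satellites at intervals of 22/z, or 21/z for replacement of deuterium. Salting an H₂O sample would not be a valid substitute for this comparison.

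On their remaining solution, I will swap to a tip about 1 µm across, add ammonium acetate and try around 100 V of in-source activation, as the instrument allows. Breaking complexes is acceptable for this question, but I should get only some signal back.

Few proteins have been examined this way, and buffer or fine tips should weaken the effect, so I will not back-calculate concentrations from it. After comparing both solvents and polarities, I will quantify any residue with an independent protein assay. If nothing appears, my sentence will state a detection limit.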